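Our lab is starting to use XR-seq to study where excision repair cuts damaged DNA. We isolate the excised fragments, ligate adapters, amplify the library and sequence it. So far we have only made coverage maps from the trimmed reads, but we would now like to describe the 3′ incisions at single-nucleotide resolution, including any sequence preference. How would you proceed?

Begin by testing whether your reads stop where the nuclease cut, because perfect alignment does not establish that. With KAPA HiFi, a primer can amplify fragments missing the 3′ adapter by annealing to a lookalike stretch of insert. The trimmer removes that stretch, producing a shortened read with an adapter-like genomic flank.

Align with mismatches permitted, then look up the three bases following each read on its strand. Plot, against read length, how often they equal your adapter's first three bases. Multiply those bases' background frequencies to get the chance level.

If the plot stays near chance, proceed unfiltered. If it rises above chance, especially among short reads, discard matching reads throughout the length range and exclude matching background positions. Don't add the bases back, since the original fragment may have continued further. Dropping short reads alone also fails, because affected and genuine lengths overlap. Then count incisions, treating any lingering adapter-like motif cautiously.

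Standard Taq may avoid the problem, but evidence across polymerases is thin. Test any replacement on a synthetic fragment that has the matching bases and lacks the 3′ adapter.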